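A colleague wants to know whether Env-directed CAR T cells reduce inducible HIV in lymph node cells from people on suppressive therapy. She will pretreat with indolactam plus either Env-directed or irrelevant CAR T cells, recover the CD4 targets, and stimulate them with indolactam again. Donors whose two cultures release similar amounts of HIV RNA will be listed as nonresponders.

That list could mislead. In blood cells from some donors, indolactam pretreatment itself lowers re-stimulated RNA, possibly by depleting or desensitizing responsive cells. A similar fall in node cells could conceal a CAR effect despite the matched control. Add vehicle and indolactam-only pretreatments for each donor, re-stimulating everything alike, to see whether the baseline falls. Then check whether the irrelevant-CAR signal is high and steady enough to show the expected reduction. If not, list a null as inconclusive. Otherwise, accept the comparison as the CAR's added effect on inducible RNA under this regimen.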